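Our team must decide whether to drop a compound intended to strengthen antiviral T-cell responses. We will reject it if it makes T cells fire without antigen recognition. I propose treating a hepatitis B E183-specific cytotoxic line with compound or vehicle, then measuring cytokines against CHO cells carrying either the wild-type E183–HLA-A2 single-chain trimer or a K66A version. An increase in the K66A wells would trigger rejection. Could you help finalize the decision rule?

The pairing of E183-specific cells with K66A is what needs attention. Although that mutation silences many receptors, the K66A trimer on CHO cells still activates an E183-specific line. A compound that strengthens true antigen responses could therefore raise cytokines in those wells, and you would reject it for doing its job.

Rebuild the E183 control with V152E, counting along the mature heavy chain. This abolishes activation of the line that tolerates K66A, and silences an unrelated receptor too. An independently derived E183 line may carry different receptors, so verify it with yours.

Before adding any compound, express V152E and wild type transiently and match their surface HLA-A2 staining. Run a three-hour coculture for CD107a, IFN-γ and TNF. Wild type should stimulate, while V152E should give the same picture as untransfected cells. Screen other helix substitutions if it does not, and confirm the successful mutant in stable clones.

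Then compare compound with vehicle on that validated control, and apply your rejection rule to those wells.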